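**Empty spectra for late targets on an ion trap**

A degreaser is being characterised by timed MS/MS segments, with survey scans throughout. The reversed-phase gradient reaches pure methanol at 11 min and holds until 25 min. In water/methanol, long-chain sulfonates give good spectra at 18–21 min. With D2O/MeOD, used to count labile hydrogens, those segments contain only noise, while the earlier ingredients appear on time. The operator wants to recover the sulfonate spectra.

**Likely cause:** The sulfonates eluted before their segments opened. Deuterated eluents can bring surfactants with a polar head and long apolar tail out of the hold up to about 10 min early. Punctual gradient peaks do not rule this out, and a longer run or larger injection will not correct it.

**Check:** Extract the expected ions from the existing survey scans, looking first at 11–14 min for sharp, closely spaced peaks. For n exchangeable hydrogens, [M−D]⁻ gains (n−1) × 1.00628, so a simple sulfonic acid keeps its usual m/z.

**Remedy:** Acquire all late targets from 9 min to beyond their normal times, because some may stay put. Keep them on an inclusion list, since signals are often about half as strong. Confirm identities through corresponding fragments and consistent homologue movement, adding accurate mass where possible.

**Prevention:** Run late surfactant standards in both eluents, then narrow the hold windows separately from the gradient windows. Evidence for this shift comes from one laboratory and column type, so establish its size on your own system.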